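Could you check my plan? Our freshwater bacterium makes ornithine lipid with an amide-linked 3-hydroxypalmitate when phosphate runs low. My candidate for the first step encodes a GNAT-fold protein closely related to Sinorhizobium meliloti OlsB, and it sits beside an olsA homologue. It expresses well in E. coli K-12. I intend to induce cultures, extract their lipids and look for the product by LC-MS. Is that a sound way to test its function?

Go ahead and compare lipids from induced cells with those from an empty-vector strain grown alongside them. Use independent cultures of each, harvest equal amounts of cells, perform a Bligh–Dyer extraction and analyse the organic phases.

Living E. coli can conceal the activity of adenylating enzymes, such as GH3-like proteins, possibly because they need free fatty acid and find little. Those candidates are best tested in lysate supplied with ATP, magnesium and substrates. Yours is an OlsB relative, however, so its expected donor is 3-hydroxyacyl-ACP, which growing E. coli continually makes during fatty acid synthesis.

Search first for N-(3-hydroxypalmitoyl) ornithine, at m/z 387.322 for [M+H]⁺ or 385.307 for [M−H]⁻, and then for neighbouring chain lengths. Include diacylated products in the search, since host enzymes may add a second chain. Confirm by fragmentation any peaks that are absent from the control.

If the product appears, coexpress the olsA homologue and look for conversion to mature lipid. If your isolate is genetically tractable, delete the candidate and check for loss of the lipid under low phosphate.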